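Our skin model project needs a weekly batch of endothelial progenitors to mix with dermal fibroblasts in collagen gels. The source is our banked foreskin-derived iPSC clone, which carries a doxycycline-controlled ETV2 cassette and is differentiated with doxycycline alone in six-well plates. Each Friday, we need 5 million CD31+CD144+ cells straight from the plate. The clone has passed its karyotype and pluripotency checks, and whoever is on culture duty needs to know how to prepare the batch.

1. On Monday, plate 2 million dissociated cells per Matrigel-coated well in mTeSR plus 10 µM Y-27632. Induction brings a net loss of cells, so wells must start full.
2. On Tuesday, rinse the nearly confluent wells and give plain DMEM/F12 with 1 µg/mL doxycycline and nothing else. This choice matters most. Expect roughly a fifth of cells to miss conversion in mTeSR, and about two thirds in Advanced DMEM/F12.
3. Repeat that feed on Wednesday and Thursday. Do not rescue thinning wells with ITS or standard B-27, because their insulin costs purity.
4. On Friday, lift the cells with Accutase and look for over 95% CD31+CD144+ by cytometry. Colony-like clumps suggest unconverted cells, so review the bottle's formulation and Tuesday's confluence if they appear.
5. Divide 5 million by the viable double-positive cells recovered per well, and round up, to set next week's well number.
6. Before adopting acceptance limits, run 1, 2 and 3 million cells per well on three separate occasions, because our clone's best density may differ.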